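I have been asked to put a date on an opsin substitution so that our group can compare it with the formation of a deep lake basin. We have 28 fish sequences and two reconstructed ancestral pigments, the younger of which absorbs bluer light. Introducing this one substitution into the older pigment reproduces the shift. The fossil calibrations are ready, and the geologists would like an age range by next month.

Most people would start by dating that branch. But sparse sampling can merge later, independent gains into one ancient change, which would still pass our assay. I will first add sequences within every lineage, especially early-branching fishes, plus close outgroups. Then I will rebuild the tree and both ancestors, check the site's posterior probabilities and count its origins. If only separate nested groups carry the residue, I may be dating an event that never happened. The geologists get a date once its placement holds and it works in the revised older pigment.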